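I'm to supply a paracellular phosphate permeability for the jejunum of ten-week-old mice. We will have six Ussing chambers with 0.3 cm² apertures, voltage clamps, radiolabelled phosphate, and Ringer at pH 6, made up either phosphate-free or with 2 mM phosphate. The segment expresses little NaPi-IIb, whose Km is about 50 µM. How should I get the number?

I want one pathway, but anything I collect will be the sum of all pathways. Converting a sum into one of its terms inflates that term, and the smaller its true share, the worse the error. Surface chemists face this when attaching sulfur compounds to a thin film on gold: total sulfur overstates attachment to the film, because some can sit on the metal.

For me, the uninvited contribution is phosphate carried through cells. It's tempting to dismiss it at forty times the Km, but that only tells me that the carrier has reached its top speed. Diffusion could still be slower. In fact, mouse jejunum favours absorption at 2 mM, whereas at 70 mM the two directions are alike. Absorptive flux from our Ringer would make the junctions look too open.

Since even a sparse, saturated carrier can matter, I'll run the chambers as three pairs of neighbouring pieces, all at zero voltage. One of each pair gets 2 mM phosphate and tracer apically, the other gets both basolaterally, and each faces a phosphate-free receiver. Only matching fluxes would justify calling absorption paracellular. Otherwise I'll report the absorptive excess as estimated active transport, and use reverse flux divided by concentration as my permeability, noting that edge damage or secretion would inflate it too.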